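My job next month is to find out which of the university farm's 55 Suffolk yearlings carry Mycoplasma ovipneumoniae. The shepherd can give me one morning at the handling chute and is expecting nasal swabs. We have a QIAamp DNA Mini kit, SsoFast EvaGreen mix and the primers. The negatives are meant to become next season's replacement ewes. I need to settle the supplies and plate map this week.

I'll sample the nasopharynx and put every extract on the plate twice, neat and diluted tenfold in PCR-grade water. That means ordering long cotton swabs and telling the shepherd we'll go about 5 cm deeper than usual. It also means 110 sample wells, so two plates, with 2 µl of template in each 20 µl reaction. If either well amplifies with the proper melt peak, that yearling is positive.

One neat nasal well would be quicker, but with this kit and chemistry, inhibition can wipe out the signal from most infected sheep. Nasal extracts hold more background DNA, which could be the reason, though mucus, blood, dust or reagent carryover would fit too. The deeper swab and the dilution help whichever it is.

They won't catch everything. I could still lose around a quarter of the carriers, and one is too many among the replacements. Every qPCR-negative extract will get conventional 16S PCR, with bands sequenced to rule out a related mycoplasma. The shepherd gets his list only after that step.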